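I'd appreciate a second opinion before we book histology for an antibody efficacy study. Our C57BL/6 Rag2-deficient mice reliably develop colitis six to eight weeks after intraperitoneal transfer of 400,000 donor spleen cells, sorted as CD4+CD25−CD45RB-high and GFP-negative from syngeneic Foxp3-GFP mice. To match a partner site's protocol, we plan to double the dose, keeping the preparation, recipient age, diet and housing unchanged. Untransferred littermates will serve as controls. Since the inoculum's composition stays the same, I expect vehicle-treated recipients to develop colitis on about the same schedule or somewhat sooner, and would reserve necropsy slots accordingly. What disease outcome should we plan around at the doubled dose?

The same composition at injection doesn't guarantee the same behaviour afterwards, because the transferred cells compete with each other. Colitis in this model depends on naive T cells expanding vigorously in an empty host in response to gut microbes. A large enough inoculum fills that space sooner and reduces division per cell, which could soften disease. So the question is whether 800,000 cells gets you there.

I doubt it does. That is still within the ordinary working range for this model, roughly a few hundred thousand to a million cells, and it is tiny compared with a normal mouse's CD4 compartment. Only some of those cells will engraft, so they still face a largely empty host. Doubling amounts to a head start of about one division.

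Could you be delivering enough regulatory cells to protect? Sorting against both CD25 and Foxp3-GFP makes contamination very small, and doubling leaves its ratio to the naive cells unchanged. Some cells will switch on Foxp3 after transfer, but that also happens at your present dose without preventing disease, and I see no good reason for a twofold change to reverse the balance. Microbiota differences are a major source of variation between sites, but you are adopting only the partner's dose and keeping your own housing and diet.

In the other direction, I wouldn't expect onset to come twice as fast, since priming, gut homing and tissue injury all take time regardless of the starting number.

I'd plan, with good confidence, around colitis of similar incidence and severity in the vehicle group at about six to eight weeks, possibly a little earlier. Book the necropsy and histology slots as you intended, with your usual weight monitoring and humane endpoints.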